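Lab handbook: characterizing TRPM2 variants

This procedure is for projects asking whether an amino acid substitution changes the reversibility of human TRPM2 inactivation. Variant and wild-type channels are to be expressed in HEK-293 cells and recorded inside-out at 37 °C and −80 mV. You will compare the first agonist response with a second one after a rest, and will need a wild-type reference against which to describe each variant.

A second response arises from channels that have left the inactivated state during the rest, so it depends on the bath. Wild-type channels stay inactivated in 1 mM EGTA, which alone does not make them intrinsically unable to recover.

1. Include 10 µM dioctanoyl-PIP₂ and 200 µM AMP throughout to preserve PIP₂ and suppress endogenous currents.
2. Inactivate with about 110 µM Ca²⁺ and 32 µM ADP ribose, so that patches start alike.
3. Above all, try ligand-free, Mg²⁺-free 10 mM CDTA. It can partly restore wild-type current, probably by unloading bound Ca²⁺. Little evidence backs this and none quantifies it, so confirm it before testing variants, which may differ.
4. Wash other patches equally long in Mg²⁺-free EGTA or Mg²⁺-free 10 mM CDTA loaded to about 1 nM free Ca²⁺, to separate very low Ca²⁺ from other chelator effects.
5. Retest sparingly and keep those kinetics separate, since recovered channels appear to inactivate much more rapidly.

Use EGTA if it works. If loaded CDTA outperforms it, suspect another CDTA effect. If only plain CDTA works, adopt that wash for the reference.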